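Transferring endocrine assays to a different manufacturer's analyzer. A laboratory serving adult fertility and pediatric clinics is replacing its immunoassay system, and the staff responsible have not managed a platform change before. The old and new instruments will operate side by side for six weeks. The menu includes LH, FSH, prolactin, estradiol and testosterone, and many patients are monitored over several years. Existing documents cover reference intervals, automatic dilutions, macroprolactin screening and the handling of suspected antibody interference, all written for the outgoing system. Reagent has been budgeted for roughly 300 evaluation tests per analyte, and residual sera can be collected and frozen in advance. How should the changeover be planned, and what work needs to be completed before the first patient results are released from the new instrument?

Treat the changeover as five separate method verifications, with one lead and acceptance limits agreed beforehand. Start freezing aliquots now, covering pediatric lows, stimulation-cycle highs, macroprolactin positives and known interferences.

Use the first two weeks for training, precision (two or three levels, five replicates on five days), linearity and low-end sensitivity. In weeks three and four, compare 40 to 60 patient samples per analyte, testing the same thawed aliquots on both systems. Assess Passing-Bablok regression and difference plots at decision limits. Per analyte, allow roughly 75 tests for precision, 60 for comparison, 50 for sensitivity, linearity and dilutions, and 60 for reference intervals, leaving 55 for interference work and repeats.

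None of the existing documents transfers automatically. Verify adult intervals with 20 healthy subjects per group, accepting no more than two outside, and adopt platform-specific pediatric intervals, such as CALIPER's. Verify automatic dilutions, especially estradiol, and reestablish post-PEG prolactin limits. Test blocking tubes on several normal sera for each assay, since blockers can themselves shift results. If the new system is a Beckman Access/DxI, the tubes can falsely raise LH in some sera, so check suspicious LH results on another platform first. Send low pediatric estradiol and testosterone for mass spectrometry.

Keep the final fortnight for rebaselining monitored patients on both systems, which needs additional reagent. Before release, have the director approve the verification, procedures, staff competency, QC, proficiency testing and tested IT interfaces. Tell clinicians the expected shifts, flag the change on reports, and keep each fertility cycle on one platform.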